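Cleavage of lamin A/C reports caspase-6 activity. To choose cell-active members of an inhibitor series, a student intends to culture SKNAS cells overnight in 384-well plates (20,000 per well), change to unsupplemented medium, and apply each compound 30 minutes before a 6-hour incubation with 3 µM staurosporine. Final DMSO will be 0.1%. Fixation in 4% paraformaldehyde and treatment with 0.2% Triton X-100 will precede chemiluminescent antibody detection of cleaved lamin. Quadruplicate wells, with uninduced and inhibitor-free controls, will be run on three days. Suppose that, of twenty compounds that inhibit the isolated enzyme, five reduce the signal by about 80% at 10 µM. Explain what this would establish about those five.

Start with whether the compounds have the supply and time to act. Assuming a 50 µL well, 10 µM provides 500 pmol. Twenty thousand cells occupy roughly 40 nL and probably hold only femtomoles of caspase-6, so the inhibitor will not run out. It also has 30 minutes, plus the hour or more before caspases become active, to get inside.

One concern is that staurosporine could make the membranes leaky and admit compounds that healthy cells exclude. The order of events argues against this. Caspase activation and lamin cleavage occur while apoptotic cells still have intact membranes, and general leakiness usually follows hours later. Cleaved lamin accumulates, so an inhibitor arriving after rupture cannot remove the signal already made. To give an 80% reduction, leakage would have to precede cleavage in most of the responding cells, which is unlikely within this six-hour treatment. The failure of the other fifteen to match that reduction also fits a retained barrier, although their potencies may differ. Triton arrives only after fixation, too late to matter.

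Cell loss could also lower the signal, but these five would have to strip about four-fifths of the signal-producing cells beyond any loss in the inhibitor-free wells. That would be conspicuous under the microscope and is not the likeliest behaviour for caspase inhibitors. A more realistic limit is that caspase-6 is activated downstream of caspases-9 and -3, so a compound that also inhibits those could give the same reading. That affects the claim of selectivity, but such a compound would still be active in cells.

The result would establish that the five are cell-active inhibitors of staurosporine-induced lamin A/C cleavage at 10 µM, consistent with entering cells and inhibiting caspase-6. They are the right ones to advance to concentration–response curves and a caspase counterscreen, which will address potency and selectivity.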